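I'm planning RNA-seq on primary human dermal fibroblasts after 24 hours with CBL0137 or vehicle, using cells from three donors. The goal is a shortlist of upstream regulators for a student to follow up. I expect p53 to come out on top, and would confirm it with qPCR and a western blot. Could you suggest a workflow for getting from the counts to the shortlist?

The standard workflow ranks regulators by enrichment of their known targets, but those targets can rise without the regulator. In fibroblasts, CBL0137 induces p53 targets largely without p53, although some remain partly dependent. It activates integrated p53 reporters without p53 too. Your enrichment score, qPCR and blot could all agree and still misdirect the student.

Not every lab gets the same result, so build the test into your experiment.

1. From each donor, prepare control cells and cells with verified p53 knockout or dominant-negative p53.
2. Give both populations vehicle, several closely spaced CBL0137 doses around 1 μM, or etoposide for 24 hours. Check that etoposide induces your chosen p53 targets only in control cells.
3. Sequence both populations and fit donor, genotype, treatment and a genotype-by-treatment interaction. Examine absolute increases as well as fold changes, since baselines can shift.
4. Sort induced genes by whether losing p53 abolishes, reduces or spares their response.

Other factors' scores could conceivably mislead in the same way, so plan equivalent tests for them. Shortlist p53 only for the part of the response that its removal takes away.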